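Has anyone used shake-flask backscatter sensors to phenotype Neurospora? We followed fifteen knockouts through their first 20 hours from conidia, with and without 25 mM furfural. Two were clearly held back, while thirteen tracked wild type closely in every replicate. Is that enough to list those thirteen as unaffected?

Not yet. Like microplate absorbance, your sensor reports early submerged growth, which can look normal in mutants that are sensitive on agar. How often this happens is unknown, so test all fifteen in flasks and on agar, adding a strong dose such as 60 mM. Record germination, lag and extension separately, following colonies for several days because recovery can take about two. Divide each knockout's treated/untreated extension rate ratio by wild type's. Values reproducibly below one, beyond wild-type variation, indicate sensitivity. Reserve "unaffected" for strains that pass in both formats.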